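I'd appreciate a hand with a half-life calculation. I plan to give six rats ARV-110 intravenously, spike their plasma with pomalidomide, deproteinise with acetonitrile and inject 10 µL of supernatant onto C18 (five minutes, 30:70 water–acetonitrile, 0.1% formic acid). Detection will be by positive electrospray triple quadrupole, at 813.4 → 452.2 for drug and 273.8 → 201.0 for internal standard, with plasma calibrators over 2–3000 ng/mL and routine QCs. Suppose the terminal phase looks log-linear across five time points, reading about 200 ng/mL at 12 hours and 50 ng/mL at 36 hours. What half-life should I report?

Let's follow a drug molecule from the rat to the detector. At 12 hours it is circulating mostly protein-bound and exchanging with tissues. Five log-linear points suggest that the early distribution phase is over, so we are watching terminal decline.

Once we draw the blood, it waits in plasma, where its glutarimide ring can hydrolyse. Is it still intact when we measure it? With prompt chilling and freezing, most should be. Losing the same fraction from every tube would also lower the line without changing its slope. Even an extra 10% loss confined to the late end would shorten our estimate by only about 7%. Acetonitrile then frees the drug and stops the enzymes, leaving it much safer during the autosampler wait.

Next it travels down the column with phospholipids and other survivors of our simple clean-up. Could one of those pass for drug or pomalidomide? It would need to match the retention time, precursor mass and fragment mass together. A constant background would flatten the tail, but to turn a true 10-hour half-life into the one these readings imply, it would have to contribute roughly 15 ng/mL. That is over seven times our lowest standard, and would be obvious in plasma blanks and low calibrators. A steady contribution to the internal standard would affect calibrators and samples alike. With our late reading 25 times above the bottom of the range, interference is not a credible explanation for the slope.

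So we can take the numbers as they stand. Going from 200 to 50 ng/mL is two halvings in 24 hours, giving k = ln(4)/24 = 0.058 per hour and a half-life of 0.693/k. We should report a terminal half-life of about 12 hours, fitting all five points for each rat and giving the mean and spread across the six.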